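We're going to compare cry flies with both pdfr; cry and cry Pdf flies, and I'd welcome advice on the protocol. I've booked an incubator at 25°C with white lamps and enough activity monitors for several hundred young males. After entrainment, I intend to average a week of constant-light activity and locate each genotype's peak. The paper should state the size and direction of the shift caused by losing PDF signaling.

Divide every genotype between 30 and 1,000 lux, and measure lux and irradiance at tube level. Your answer depends heavily on that setting. Expect both double mutants to trail controls by around six hours in dim light. Bright light almost removes the lag in pdfr; cry and can put cry Pdf apparently as far ahead. The cry controls shift by under an hour, so a single run would look reassuring.

Match the genetic backgrounds, as mismatches may contribute to that reversal. Run about 30 males per genotype and intensity in parallel, with five or six days of 12:12 light-dark followed by nine of constant light.

Replace the weekly average with each fly's fitted cosine peak on day two, since double-mutant rhythms usually weaken after four or five cycles. Where peaks cluster, take circular means and calculate ((mutant − control + 12) mod 24) − 12, leaving values near twelve hours without a direction. Use days three to nine for rhythmicity and period.

If the differences vary with brightness, fill in intermediate levels and present activity timing at each one.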